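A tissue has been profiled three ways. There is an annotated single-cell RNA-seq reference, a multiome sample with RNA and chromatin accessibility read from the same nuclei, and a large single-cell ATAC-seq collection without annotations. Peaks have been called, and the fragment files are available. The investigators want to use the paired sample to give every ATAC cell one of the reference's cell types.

Feeding the peak matrix straight into the transfer risks mislabelling more cells than necessary. Pairing removes the need for shared features, but it leaves the sampling noise.

A diploid nucleus has two copies of each locus, and few accessible sites yield a sequenced fragment. Approximate a peak's count as Poisson with a small mean λ. Its relative noise is 1/√λ. Summing m similar, independent sites lowers this to 1/√(mλ). Pooling by gene can therefore remove more noise than signal, despite discarding distal enhancers.

This suggests the following procedure.

1. Count fragments over each gene body plus 2 kb upstream. Normalize these gene activities, Z, identically in the multiome bridge and the query.
2. Code reference labels as +1/−1 in Y, and fit Y ≈ X_ref B on normalized RNA by partial least squares (PLS).
3. Rescale X_bridge B into continuous scores S, then fit S ≈ Z_bridge C by PLS.
4. Rescale Z_query C and take each cell's highest-scoring label.

Sparsity is the likely explanation, though unproven, and the evidence is narrow. Compare both inputs on held-out labelled multiome cells.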